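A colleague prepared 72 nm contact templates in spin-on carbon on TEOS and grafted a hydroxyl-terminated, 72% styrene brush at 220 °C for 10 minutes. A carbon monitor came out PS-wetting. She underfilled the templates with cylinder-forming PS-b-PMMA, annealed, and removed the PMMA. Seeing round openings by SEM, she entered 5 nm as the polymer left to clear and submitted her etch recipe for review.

Measure the residue by cross-sectional TEM and size the oxygen step from that value before releasing this recipe. The monitor speaks only for the walls. TEOS can remain PMMA-wetting under this brush, attracting a separate PMMA layer whose PS blocks accumulate beneath the cylinder. Round openings may thus sit on several tens of nanometers of polymer.

The wetting check should also be completed. Put lamellar PS-b-PMMA, at 1.25 times its period, on both materials with and without brush, then anneal and view optically. When PS is uppermost, holes reveal PMMA wetting and islands reveal PS wetting. If brushed TEOS resembles bare oxide, the PMMA-wetting reference, a plug is likely.

The lot need not be scrapped. Use directional oxygen for the measured thickness divided by the in-hole rate, add overetch, and confirm adequate mask remains for the fluorocarbon step. Inspect the stripped oxide for opening and size. A more neutral floor might reduce the plug in future lots, but that is a simulated remedy and would need its own cross section.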